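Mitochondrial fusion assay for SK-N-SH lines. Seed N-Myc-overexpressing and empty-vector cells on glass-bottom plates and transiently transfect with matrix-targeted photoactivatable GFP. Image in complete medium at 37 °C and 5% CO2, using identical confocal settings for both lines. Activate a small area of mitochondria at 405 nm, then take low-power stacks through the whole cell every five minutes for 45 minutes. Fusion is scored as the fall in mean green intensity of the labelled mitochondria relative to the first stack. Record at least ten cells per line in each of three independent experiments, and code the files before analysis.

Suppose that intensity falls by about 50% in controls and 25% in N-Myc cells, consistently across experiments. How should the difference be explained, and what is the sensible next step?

Activated matrix GFP dims as labelled mitochondria fuse with unlabelled ones and share their contents. A 50% fall corresponds roughly to dilution into twice the starting volume, and a 25% fall to about 1.3 times that volume. The question is whether anything else could produce a gap this large.

Mitochondrial loss could remove signal, since GFP is quenched in lysosomes. However, basal mitophagy turns over mitochondria across many hours to days, so roughly a few percent at most should disappear in 45 minutes, far short of a 25-point difference. Removing whole organelles would also do little to the mean intensity of those remaining, and whole-cell stacks retain those that simply change focal plane.

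Bleaching is another source of fading, but about ten low-power stacks at identical settings should remove a small and similar fraction in both lines. It would have to be both substantial and selective for the controls to explain the result.

Starting connectivity also deserves thought, because GFP spreads through an already continuous network within seconds, leaving less room for later dilution. To cap the fall at 25%, however, about three quarters of the N-Myc network would have to be labelled by the first stack. That is unlikely after activating a small area, and would be obvious in the existing images.

The best explanation is that N-Myc-overexpressing cells have less mitochondrial fusion and matrix mixing, with about half the control signal decline over 45 minutes. The sensible next step is to pursue the mechanism by quantifying network morphology and motility and blotting for MFN1, MFN2, long and short OPA1, and DRP1 with its regulatory phosphorylation. Knocking down N-Myc, or restoring whichever fusion factor is reduced, would then test whether mixing recovers.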